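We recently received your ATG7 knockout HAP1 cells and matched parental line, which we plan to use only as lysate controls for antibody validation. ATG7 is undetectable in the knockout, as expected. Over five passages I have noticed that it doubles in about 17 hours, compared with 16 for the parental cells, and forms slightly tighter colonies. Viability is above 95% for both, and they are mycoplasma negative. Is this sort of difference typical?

Yes, that is typical, and nothing you describe suggests a problem with the cells. A doubling time of 17 versus 16 hours is within ordinary counting error, and even a real difference of that size would be unremarkable. The knockout was grown from a single cell, and HAP1 clones often differ slightly from the parental population in growth and colony shape, so I would not attribute either observation to the loss of ATG7.

Neither affects their use as lysate controls. With ATG7 undetectable, good viability and negative mycoplasma tests, you can go ahead without further characterization. HAP1 cultures also tend to become diploid with passaging, but the knockout is retained when they do.

For well-matched lysates, harvest both lines at about 70 to 80% confluence, lyse them in the same buffer with protease inhibitors, and load equal protein, usually 20 to 30 µg per lane. A total protein stain will confirm even loading. Human ATG7 runs at about 75 to 78 kDa, and any band that persists in the knockout is most likely nonspecific.

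It is worth freezing a few vials of each line now, while the passage number is low, and making one large batch of lysate in single-use aliquots at −80 °C. That way, every antibody is tested against the same material.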